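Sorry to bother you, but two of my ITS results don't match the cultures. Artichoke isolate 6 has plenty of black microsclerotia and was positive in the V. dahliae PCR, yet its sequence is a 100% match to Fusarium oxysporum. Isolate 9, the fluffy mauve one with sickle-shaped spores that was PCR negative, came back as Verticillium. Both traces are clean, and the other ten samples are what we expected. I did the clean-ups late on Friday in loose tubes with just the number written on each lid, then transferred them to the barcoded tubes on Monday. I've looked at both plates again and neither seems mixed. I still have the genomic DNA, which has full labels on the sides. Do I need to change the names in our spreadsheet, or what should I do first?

Don't change the names. You almost certainly swapped the two clean-up tubes, since 6 and 9 look the same on a lid turned upside down. Morphology and PCR agree that 6 is V. dahliae, 9 looks like a Fusarium, and the clean traces argue against mixed cultures.

First, repeat the ITS PCR on those two from the fully labelled genomic DNA, with a water control, and send the new products for sequencing. Don't reuse the old clean-ups. Handle one sample at a time and record its barcode as you transfer it. Meanwhile, flag both sequences as "suspected tube swap, repeat pending" and leave the original files as they are.

If the repeats match the cultures, use the new sequences and note what happened. In the unlikely event that they are still reversed, extract fresh DNA from both plates and repeat both the species PCR and ITS. The other ten don't need redoing. ITS will only place isolate 9 in the F. oxysporum complex, so add TEF1 if you need a firmer name.

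It's an easy slip, and you caught it by checking against the plates. Next time, write 06 and 09, underlined, on both the lid and the side.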